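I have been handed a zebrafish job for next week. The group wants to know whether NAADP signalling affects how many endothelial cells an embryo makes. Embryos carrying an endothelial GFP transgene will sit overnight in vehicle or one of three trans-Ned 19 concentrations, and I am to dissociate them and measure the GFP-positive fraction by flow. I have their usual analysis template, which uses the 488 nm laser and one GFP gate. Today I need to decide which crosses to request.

I should request non-transgenic embryos too, expose them to vehicle and all three concentrations, and build a gate for each. After identical dissociation and washing, I will use each group's 99.5th percentile to score only the transgenic cells given that dose. Avoiding UV does not guarantee that trans-Ned 19 stays out of the GFP channel, so the template could consistently turn extra drug into extra "endothelial" cells. The evidence is thin and may not carry over to fish. If my treated negatives never shift, I can keep the template's gate.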